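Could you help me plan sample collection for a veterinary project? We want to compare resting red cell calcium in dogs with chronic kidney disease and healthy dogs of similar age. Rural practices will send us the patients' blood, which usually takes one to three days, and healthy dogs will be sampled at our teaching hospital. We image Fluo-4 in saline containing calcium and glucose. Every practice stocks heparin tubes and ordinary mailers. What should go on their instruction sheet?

A quick comparison could blame kidney disease for calcium that rose in the mail. Warm red cells run short of fuel and become leaky, and only your patients' cells would have suffered this.

Supply citrate-phosphate-dextrose-adenine (CPDA) tubes, and write: "Fill to the mark, refrigerate at once, and send at 4°C without touching the cold packs." Request an identically handled healthy dog's sample in each parcel. Keeping cells fueled and intact appears to matter more than avoiding chelation, since your buffer restores calcium.

Wash and load in that buffer, and use a time course to fix a reading time after any transient overload settles. Check hemolysis, which can remove abnormal cells.

This advice rests on limited human evidence, and labs report mixed results, so test it in dogs first. Read sick and healthy dogs' blood fresh and after 24, 48 and 72 hours of chilling with occasional shaking. Divide by each dog's fresh value. Allow only journeys whose drift is small against the expected disease effect, or bring the dogs in.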